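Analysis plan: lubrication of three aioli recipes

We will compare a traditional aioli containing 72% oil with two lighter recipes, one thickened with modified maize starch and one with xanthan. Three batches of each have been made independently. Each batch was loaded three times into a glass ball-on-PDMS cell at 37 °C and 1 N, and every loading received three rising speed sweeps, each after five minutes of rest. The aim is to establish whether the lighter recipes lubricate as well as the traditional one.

We will retain the first sweep and average only sweeps that share a number. Warmth and shear alter aioli during testing, so a loading's three curves describe successive states. Friction may fall further in the thickened recipes. Excluding sweep 1 as running-in could then nearly erase a real full-fat advantage, while pooling would dilute it.

For each batch, speed v and sweep k, we will calculate mean μ_k(v) = Σ_j μ_jk(v)/3 and the standard deviation over the three loadings j. Conclusions about recipes will rest on the independent batch means.

Recipes will be compared in three panels, one per sweep, against log speed, including the slowest speeds. The first panel will represent nearly intact aioli. We will also compare each loading's fractional decline, (μ₁ − μ₃)/μ₁, at the low-speed friction peak.

If high initial friction recurs with fresh aioli on cleaned, used pins, permanent wear cannot explain the decline. Sweep 1 will be excluded only if it reflects pin conditioning alone. Sweeps will be pooled only if they agree within replicate scatter for all three recipes.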